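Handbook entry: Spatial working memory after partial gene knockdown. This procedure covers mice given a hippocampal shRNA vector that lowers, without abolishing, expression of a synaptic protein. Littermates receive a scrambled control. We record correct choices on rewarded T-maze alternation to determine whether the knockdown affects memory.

1. Schedule rotated trials alongside standard ones. Wiping leaves visual and tactile arm cues that can conceal impairment.
2. Between sample and choice, turn a symmetrical cross maze 90° or 180°, unpredictably in either direction, making all such cues unreliable.
3. Always start south, block north, and reward the room location opposite the sample, preserving the spatial rule.
4. Pretrain rotation for at least four sessions to remove novelty, and match delays across versions.
5. Confirm that controls clearly exceed chance, because the limited supporting evidence comes from rats.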